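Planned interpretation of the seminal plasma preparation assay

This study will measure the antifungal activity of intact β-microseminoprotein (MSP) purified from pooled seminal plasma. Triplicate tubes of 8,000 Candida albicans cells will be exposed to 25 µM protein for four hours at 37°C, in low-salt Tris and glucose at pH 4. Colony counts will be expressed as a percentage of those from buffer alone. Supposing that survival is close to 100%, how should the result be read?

A quick verdict of "inactive protein" could condemn a usable preparation. MSP can fail to kill in acidic buffer yet work once EDTA is present, and adding no calcium does not ensure that metals are absent.

A negative result will trigger a repeat with two further arms, one with MSP and EDTA at 25 µM each and one with 25 µM EDTA only. Should EDTA alone reduce survival, we will lower it and rerun. If killing is confined to the combined arm, we will retain the preparation and report EDTA-dependent activity without assigning a cause.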